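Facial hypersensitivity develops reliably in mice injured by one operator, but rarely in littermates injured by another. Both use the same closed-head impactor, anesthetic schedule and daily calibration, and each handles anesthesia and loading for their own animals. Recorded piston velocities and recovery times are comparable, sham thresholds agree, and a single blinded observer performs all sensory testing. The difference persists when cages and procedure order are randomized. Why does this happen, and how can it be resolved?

The likeliest cause is how each operator positions the head. Small differences in impact site, tilt or restraint change the loading of the scalp, skull and meninges, even with matching piston velocities. With CHIMERA, hits over bregma can produce facial allodynia while hits a few millimeters forward may not, despite similar righting times. Other impactors may differ. Anesthetic depth at impact, which affects neck tone, is a less likely contributor.

Film both operators from the side at high speed, initially using cadavers and an inked tip, and compare contact point relative to bregma, head angle, strap tension and head movement. Then standardize on the successful technique with a positioning jig and reference photograph, and confirm it in a small blinded cohort.

If the difference persists, have one operator anesthetize while the other loads, then swap, to see which step it follows. Meanwhile, use one loader or balance operators across groups.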